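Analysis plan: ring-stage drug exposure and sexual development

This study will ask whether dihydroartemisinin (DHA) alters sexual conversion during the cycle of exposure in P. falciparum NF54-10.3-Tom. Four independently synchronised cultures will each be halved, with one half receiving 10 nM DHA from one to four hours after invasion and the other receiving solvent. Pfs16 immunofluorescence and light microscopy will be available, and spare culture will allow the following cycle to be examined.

**Primary outcome.** Percentage conversion will be 100 × day-4 Giemsa gametocytaemia / day-1 total parasitaemia. The denominator will be measured after washout and before schizont rupture, and 50 mM N-acetylglucosamine will be present from day 1. We will calculate a treated-to-control ratio for each pair. Gametocytaemia will also be tabulated, because reduced parasitaemia can raise the rate without adding gametocytes. We note that converts killed before day 4 will be missed.

**Secondary outcome.** Pfs16 will be scored in separate aliquots given 80 nM ML10 instead, from 30–35 hours after invasion to smearing at 48–53 hours. It will not define conversion, since under these conditions the positive fraction increases while reporter and smear counts remain close to control values.

**Following cycle.** This will be analysed separately, in culture left free to reinvade, because its conversion can shift even when the first cycle's does not. Pfs16 will be used there, as the readouts agree in that cycle.

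**Decision rule.** Only the primary outcome will support a claim of increased same-cycle conversion. An increase restricted to Pfs16 will be reported as greater marker positivity, with conversion unconfirmed.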